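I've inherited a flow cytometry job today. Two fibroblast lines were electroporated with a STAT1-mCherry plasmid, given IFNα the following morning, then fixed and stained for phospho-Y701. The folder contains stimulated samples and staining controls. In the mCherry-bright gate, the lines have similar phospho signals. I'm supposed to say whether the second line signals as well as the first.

A quick "both normal" could miss a real defect. My gate selects the heaviest expressers, and surplus STAT1 can be phosphorylated with no type I interferon input. Support for that comes from limited blot evidence, and nobody knows why some systems stay quiet, so I need my own check. I'll rerun both lines beside an electroporated IFNAR1 knockout, each with and without IFNα, and calculate treated over untreated phospho signal at matched mCherry brightness. Specific staining in the knockout would mean I can't simply blame interferon from electroporation, and that my fold changes may understate the response.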